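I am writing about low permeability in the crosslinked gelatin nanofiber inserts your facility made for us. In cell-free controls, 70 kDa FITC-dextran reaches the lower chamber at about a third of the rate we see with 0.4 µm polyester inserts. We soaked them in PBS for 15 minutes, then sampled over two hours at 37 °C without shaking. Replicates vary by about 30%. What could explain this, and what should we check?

The likeliest explanation is that the gelatin has swollen into a thicker layer with narrower pores, possibly with some fiber fusion from crosslinking. Incomplete wetting or trapped air comes next and could explain the scatter, since 15 minutes is a short soak. Unstirred liquid adds resistance and variability, but is unlikely to explain the whole difference.

First, wet a few inserts with 70% ethanol, rinse well and equilibrate overnight in PBS at 37 °C. Lower them in at an angle and check underneath for bubbles. Run them beside briefly soaked inserts and polyester controls, shaking at about 100 rpm and sampling every 20 to 30 minutes. Match the liquid levels inside and out, because small pressure differences drive flow, and compare permeability coefficients to account for area.

If transport rises and replicates tighten with the longer preparation, wetting was the problem. If it stays low, add a run with sodium fluorescein. A much greater deficit for dextran suggests tight pores, while a similar deficit suggests thickness or blocked area. Also total the dextran in both chambers, as recovery below about 90% suggests binding or retention.

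If the membrane is responsible, please send us used and unused inserts so we can check thickness and fusion, then try thinner mats or adjusted crosslinking. If the fibers fused in glutaraldehyde vapor, we can try crosslinking them on a thick polyvinylpyrrolidone fiber backing, which may spare the gelatin by taking up moisture and dissolves away after mounting. Consistent blanks may still be usable if they are several times more permeable than your cell layer.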